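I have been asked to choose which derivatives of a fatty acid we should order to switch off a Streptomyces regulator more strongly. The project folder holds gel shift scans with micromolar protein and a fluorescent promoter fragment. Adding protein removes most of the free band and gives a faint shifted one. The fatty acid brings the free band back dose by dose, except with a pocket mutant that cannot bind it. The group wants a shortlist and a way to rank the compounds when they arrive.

Before I shop for stronger releasers, I need to know that the parent releases anything. A lot of probe vanishes to make one faint band. If the rest is precipitating with the protein, and the fatty acid prevents that, ranking by free probe would select the best solubilizer. The mutant is no help on this point, since losing the pocket would abolish either effect.

My first job is therefore to find where the returning DNA comes from. On uncropped scans with equal probe input, I will measure free probe F, discrete complex C, well signal W and smear. Each gets divided by the DNA-only lane's total, since using each lane's own total would conceal losses. Missing material is 1 − F − C − W − smear. If C falls enough to supply the rise in F, release is plausible. If C stays put while well or missing signal shrinks, I suspect solubilization.

At the bench, I will titrate protein against both the promoter and unrelated DNA of similar length. Both vanishing without clean bands would suggest nonspecific aggregation. I will also set up protein alone and protein plus DNA, each with and without fatty acid, for wild type and mutant. I will look for haze and pellets, and compare supernatant signal before and after spinning, because dilute aggregates can be invisible.

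The deciding measurement is thermophoresis on cleared samples, with full titrations for no ligand, saturating fatty acid and a nonbinding analogue. If spinning removes much material, my concentrations are wrong, and I must use less protein or change the salt or detergent. Kd with ligand divided by Kd without must rise clearly beyond replicate uncertainty and the analogue's effect.

If it does, I will order derivatives and rank them by that ratio. Otherwise the order waits, although the fatty acid could still act in cells through other sites or partners.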